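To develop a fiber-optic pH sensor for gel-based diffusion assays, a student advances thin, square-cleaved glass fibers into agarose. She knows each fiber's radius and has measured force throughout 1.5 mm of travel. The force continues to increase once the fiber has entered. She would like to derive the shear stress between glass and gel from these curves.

Most people would first write F = F₀ + 2πrτz, with radius r and depth z, and obtain shear stress τ from the slope. That assumes constant tip force F₀, as with straight cracking. Flat ends can instead crack conically and compress gel, so

dF/dz = dF₀/dz + 2πrτ.

The extra term can steepen a nearly flat curve tens of times, although friction can also be large. Therefore, film dye-stained cracks and true depth, and estimate τ separately from sliding withdrawal force divided by buried area, remembering that adhesion contributes. Reports conflict across labs, so verify this with your fibers.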